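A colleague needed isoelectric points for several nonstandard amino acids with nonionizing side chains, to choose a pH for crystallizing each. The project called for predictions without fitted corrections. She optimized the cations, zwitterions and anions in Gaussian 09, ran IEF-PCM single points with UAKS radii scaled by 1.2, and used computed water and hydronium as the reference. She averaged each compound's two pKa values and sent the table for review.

The detail that matters is that nothing in her calculation absorbs a systematic error. IEF-PCM with these cavities can put pKa about two units too high, and averaging passes a shared bias straight into the isoelectric point. Electron density leaks outside the cavity, especially for anions and zwitterions, and PCM variants treat it differently.

She should keep her geometries and thermal corrections but rerun the single points using D-PCM with explicit escaped-charge compensation. The route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the PCM section. This typically trims the error by half a unit to one unit, but only with compensation, so she should confirm it in the output. A larger basis usually hurts.

With water and hydronium treated identically, each proton transfer to water gives pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, all species at 1 M). She can then average again. Individual pKa values remain uncertain by one to two units, and support for these settings is narrow, so she should check glycine before choosing a pH range.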